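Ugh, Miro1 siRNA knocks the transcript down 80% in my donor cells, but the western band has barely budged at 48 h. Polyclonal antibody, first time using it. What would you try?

I'd extend to 72 and 96 hours and check the antibody on the same blot. The protein may simply lag behind the transcript, but with an untested polyclonal, that band could easily be something else.

Run knockdown and non-targeting samples at each time, transfecting again at 48 hours if the cells divide quickly. Include 100%, 50% and 25% loads of control lysate, since a saturated band can hide a decent knockdown. Miro1 knockout lysate is the best specificity control if you can get it, while overexpressed Miro1 at least confirms that the antibody recognizes it.

Miro1 runs at roughly 70 to 80 kDa, close to Miro2, which shares about 60% of its sequence, so check the immunogen for overlap. A longer run on an 8% gel, more dilute primary and a mitochondrial fraction can uncover a faint real band beside a strong irrelevant one.

If the band fades by 96 hours, time your co-culture for that window, confirming that the transcript is still down. If it stays put, try a knockout-validated antibody on the same lysates, so save some of each. Should that also show plenty of protein, check that your siRNA covers all the main RHOT1 isoforms and try an independent one, with shRNA or CRISPRi as the fallback for longer depletion.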